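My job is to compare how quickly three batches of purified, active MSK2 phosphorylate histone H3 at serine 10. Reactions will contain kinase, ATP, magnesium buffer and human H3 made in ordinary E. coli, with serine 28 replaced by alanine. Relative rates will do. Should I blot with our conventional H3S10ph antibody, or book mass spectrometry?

Most people would worry about cross-reaction with phosphorylated serine 28, but this substrate has none.

I'd still be trusting a lone epitope, and a concealed epitope reads as missing protein. Alpha-synuclein staining can exaggerate loss from nerve terminals, possibly because aggregates bury the antibody's site. For H3, dimethylated lysine 9 blocks many S10ph antibodies and can hide the whole EGF response in starved fibroblasts. Labs differ on that, so in cells I'd check with a peptide-validated H3K9me2S10ph antibody beside the conventional one.

That requires methylated lysine 9, though. These bacteria don't put that mark on H3, and my reactions contain neither methyltransferase nor methyl donor. I'll use the conventional blot, take early time points within its linear range, normalize to total H3, and compare the three slopes.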